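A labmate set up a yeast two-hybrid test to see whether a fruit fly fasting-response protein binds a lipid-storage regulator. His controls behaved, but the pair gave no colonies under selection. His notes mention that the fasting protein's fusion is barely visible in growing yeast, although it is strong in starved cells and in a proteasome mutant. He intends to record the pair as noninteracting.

That verdict is premature, because growing yeast apparently destroys the fusion. Inhibiting an upstream growth kinase such as TORC1 risks losing the colonies too. He should target the proteasome by supplementing his agar with 75 µM MG-132, 0.5% DMSO and 0.003% SDS, the last enabling uptake. After three days at 30°C, he should compare the pair with his negative control, alongside nonselective and inhibitor-free plates. This recipe is only lightly tested, so a negative needs a blot showing that the fusion accumulated, and a positive needs independent confirmation.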